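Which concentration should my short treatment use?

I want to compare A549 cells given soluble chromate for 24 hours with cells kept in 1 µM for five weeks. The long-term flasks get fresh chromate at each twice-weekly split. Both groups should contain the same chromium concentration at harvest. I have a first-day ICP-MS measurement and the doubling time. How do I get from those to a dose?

Best answer: The usual approach lets trapped chromium build until division balances uptake, which predicts twice the first-day level with daily doubling. Its flaw is the assumption that uptake per cell never changes. Repeatedly split A549 cultures can instead sit near one third of the first-day level, although they are redosed and grow less. The prediction would then be about sixfold too high.

Measure your target before choosing the dose. Sample a two-week chronic pilot weekly to see that it is steady, always at the same density, medium volume and interval after dosing. Calculate burden as chromium amount / (cell number × mean cell volume), minus the untreated value.

Multiply your acute test dose by the ratio of chronic to acute burden. Expect something like 0.35 µM. Test 0.1, 0.2, 0.35, 0.5 and 1 µM at the chronic arm's density, interpolate, and verify in sister cultures in week five.

The cause of the drop is unsettled and the ratio has little independent support, so let your own measurements decide.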